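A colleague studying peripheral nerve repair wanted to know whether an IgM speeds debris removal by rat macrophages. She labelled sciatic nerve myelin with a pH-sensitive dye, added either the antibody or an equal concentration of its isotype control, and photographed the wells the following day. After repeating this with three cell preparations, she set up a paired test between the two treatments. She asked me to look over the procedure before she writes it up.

The procedure can show that two IgMs differ, but a claim of increased removal needs macrophages given myelin and vehicle alone. An isotype IgM can reduce myelin uptake over 24 hours. Should hers reduce it by a quarter, an antibody with no effect would appear to add a third. The evidence is confined to microglial cultures and one laboratory's control reagent, so she cannot borrow a correction factor. I recommend repeating the work this way.

1. Include vehicle (V), isotype (C) and test antibody (T) on each plate, with identical buffers and no preservative. This is the essential change.
2. Supply complement, for instance through 0.5% unheated serum, or a true enhancement may be missed.
3. Use spare wells for both antibodies at 20 and 80 µg/mL.
4. Photograph at two-hour intervals through 24 hours, remove background and calculate the area under each curve.
5. Form T/V, C/V and T/C separately for at least three independent preparations. Calculate a t interval on each set of log ratios and exponentiate its limits. For the doses, test each antibody's slope against zero after normalizing to vehicle.
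6. Report every ratio. An interval for T/V wholly above 1 supports increased uptake, and the same result for T/C then supports specificity. When only T/C succeeds, stimulation remains unproven, and C/V shows how much of the difference comes from the control.

If C/V moves away from 1, she should try a different nonbinding IgM. If it stays close, her original comparison will give much the same answer.

A positive finding should weaken under Fc blockade and vanish when unrelated membranes replace myelin. Sensitivity to cytochalasin D would show that the cargo is internalized, but cannot prove stimulation, since ordinary uptake is also abolished. She should also measure a myelin protein in lysates with both controls present. A normal-looking isotype in two-hour lysates does not rule out later suppression of fluorescence.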